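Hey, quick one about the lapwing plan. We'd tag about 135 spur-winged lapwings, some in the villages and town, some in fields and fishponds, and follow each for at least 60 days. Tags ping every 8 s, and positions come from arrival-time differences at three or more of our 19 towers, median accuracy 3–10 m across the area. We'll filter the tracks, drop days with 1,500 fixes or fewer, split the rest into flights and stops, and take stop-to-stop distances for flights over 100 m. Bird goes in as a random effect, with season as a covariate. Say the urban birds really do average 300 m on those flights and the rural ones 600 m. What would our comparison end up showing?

At roughly 10 m/s, those flights last about 30 and 60 seconds, so you'd get around four and eight fixes along them. That's sparse for tracing a path, but stop-to-stop distance only needs the endpoints, each located by repeated fixes. Buildings could make urban positions noisier, but errors of 3–10 m are tiny beside a 300 m difference and rarely would mimic a 100 m flight. Your assumed means already refer to flights above that cutoff, and 135 birds followed for two months gives ample replication with bird as a random effect.

You should see a clear difference, with urban flights averaging about 300 m, half the rural 600 m.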